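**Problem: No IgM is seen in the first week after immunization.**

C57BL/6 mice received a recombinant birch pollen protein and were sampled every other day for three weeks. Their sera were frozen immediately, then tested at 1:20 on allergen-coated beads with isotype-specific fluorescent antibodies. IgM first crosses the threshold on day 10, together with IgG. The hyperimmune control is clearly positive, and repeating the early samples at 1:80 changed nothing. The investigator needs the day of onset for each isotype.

**Likely cause:** Fluorescence in this assay depends on the detection antibody having access to bound immunoglobulin. Active complement appears to block that access, leaving as little as a half to a tenth of the signal. A hyperimmune control stays positive regardless. The 1:80 repeat excludes nothing, because dilution that restores plentiful IgG can leave sparse IgM undetectable.

**Remedy:** Incubate undiluted aliquots once at 56°C for 30 minutes. Include early, peak and late bleeds and about 25 naive sera. Test them beside untreated aliquots at doubling dilutions from 1:20 to 1:160. A heated-to-unheated fluorescence ratio well above that of naive sera points to interference.

Recalculate the threshold as the naive mean plus three standard deviations, matching isotype, dilution and treatment. Reusing the old threshold invites false positives, since heating can raise it by up to about half.

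**Verification:** Not every laboratory sees a benefit, so let your paired results decide. If weak samples separate better and uncoated beads stay near background, heat the whole series and reassign onset, using 1:20 unless another dilution discriminates better.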